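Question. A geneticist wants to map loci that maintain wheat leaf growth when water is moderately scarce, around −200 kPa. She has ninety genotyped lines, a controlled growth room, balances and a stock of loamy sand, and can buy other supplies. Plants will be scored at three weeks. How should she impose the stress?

Model answer. Whatever method she chooses may change the roots' surroundings in more than one respect. Mapping detects inherited responses to everything a treatment does, regardless of its label. Drying the stock soil would also strengthen it, so loci for coping with hard ground could be published as loci for coping with scarce water.

Even loosely packed, loamy sand can stiffen from about 0.3 to 1 MPa by −200 kPa, and 0.75 MPa alone restricts wheat leaves and tillering. The lines might be ordered mainly by sensitivity to impedance.

She should choose a medium that barely hardens, such as vermiculite, calibrate its matric potential against water content, and maintain the target by daily weighing. She should verify with a 2 mm penetrometer that wet and dry pots both stay soft, then map each line's ratio of stressed to control leaf length.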